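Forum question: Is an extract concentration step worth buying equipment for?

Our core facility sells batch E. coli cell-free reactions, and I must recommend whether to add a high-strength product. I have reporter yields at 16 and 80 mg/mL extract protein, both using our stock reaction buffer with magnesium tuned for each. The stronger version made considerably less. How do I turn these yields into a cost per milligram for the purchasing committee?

Best answer: Most people would divide each reaction's cost by its measured yield. That probably overprices the stronger version, because concentrated extract requires more NTPs than a stock buffer provides. First rerun 80 mg/mL with normal, doubled and tripled NTPs, then rebalance magnesium. Do this at full strength, as extra NTPs can suppress the 16 mg/mL reaction. Evidence across extracts is sparse, so repeat it another day. Cost each product at its own optimum. Much of the missing yield may return, but it is unlikely to exceed your current product's by much, so five times the extract will probably still cost more per milligram.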